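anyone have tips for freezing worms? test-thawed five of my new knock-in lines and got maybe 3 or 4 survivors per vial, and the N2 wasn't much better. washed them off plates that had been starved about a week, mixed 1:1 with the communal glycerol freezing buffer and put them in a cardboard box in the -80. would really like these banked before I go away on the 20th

My bet is the week of starvation. Freshly starved L1s and L2s survive freezing best, and old plates have few healthy ones left. The cardboard box probably also cooled them too fast. Since N2 suffered too, I wouldn't blame the knock-ins.

- Chunk each line onto two or three seeded 6 cm plates today, and harvest within about a day of the food running out, when they're covered in L1s.
- Wash off in M9 or S buffer and mix 1:1 with freezing buffer containing 30% glycerol. Make your own batch, in case the communal one is off.
- Freeze four or five 1 mL vials per line in a closed Styrofoam box or a controlled-rate container at -80°C, so that they cool slowly.
- After a couple of days, thaw one vial per line in your hand and plate it as soon as it melts. You want dozens of survivors or more, with some going on to lay eggs.

Allow about ten days including the test thaw, and start a second set of plates two days behind the first as a spare. If you run out of time before the 20th, starved plates wrapped in Parafilm will keep at 15°C for a couple of months, so leave some of each line either way.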